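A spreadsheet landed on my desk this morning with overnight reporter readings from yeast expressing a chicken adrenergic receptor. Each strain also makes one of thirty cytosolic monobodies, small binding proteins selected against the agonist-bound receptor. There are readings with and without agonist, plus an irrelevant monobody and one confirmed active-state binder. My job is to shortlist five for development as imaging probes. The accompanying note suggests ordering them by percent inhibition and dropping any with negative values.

A quick inhibition ranking could put the best stabilizers last. In yeast, active-state nanobodies can boost agonist output twofold to over tenfold while leaving baseline alone, seemingly because improved surface delivery outweighs blocking G protein. Other pairs suppress signaling, so location tells me too little. I will first divide the confirmed binder's background-subtracted signal by the control's, with and without agonist, and shortlist in that direction. If it is unclear, I will keep both extremes. The evidence is slim even for nanobodies, so I will check these monobodies for surface receptor gains and agonist-affinity shifts.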